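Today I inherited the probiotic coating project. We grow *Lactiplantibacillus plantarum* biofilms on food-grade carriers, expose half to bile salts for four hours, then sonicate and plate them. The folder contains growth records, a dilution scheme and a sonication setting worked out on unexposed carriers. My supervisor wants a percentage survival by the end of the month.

That setting assumes bile leaves cohesion alone. In *Streptococcus mutans*, some stressors make biofilms resist sonication within hours, apparently by attaching cells to their matrix. I don't know whether this species does anything similar, but clumps would plate as single colonies and make survival look worse.

I'll run both groups at one, two, three and four times our current duration, scoring three fields each for the proportion of cell area in clusters beyond pairs. All carriers will get the shortest duration that disperses the more stubborn group, provided clumping is comparably low and control viability holds.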